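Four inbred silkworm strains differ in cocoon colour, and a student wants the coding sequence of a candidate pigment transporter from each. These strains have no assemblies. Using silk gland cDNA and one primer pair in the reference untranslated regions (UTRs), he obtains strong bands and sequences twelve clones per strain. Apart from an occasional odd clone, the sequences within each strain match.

**1. Does this agreement establish each strain's coding sequence?**

It does not. A homozygous animal can splice duplicated first exons onto shared downstream exons. If their 5′ UTRs differ, one transcript may amplify far better and supply most clones despite being scarcer. Further clones or repeat reactions retain that bias.

**2. How should he have set up the experiment?**

After searching the reference for extra exon copies, including far upstream, he should have amplified every strain with two non-overlapping 5′ UTR primers, one near the start codon and one more distant. Each needs its own reaction with the common reverse primer, cloning of all product sizes, and its own tally of about twelve clones.

**3. When can he settle on a sequence?**

He should group clones by UTR and coding sequence, and look for each odd clone in the other reaction. If both primers support one sequence and only splice variants recur, he can accept it, although a divergent copy could escape both. Otherwise, he must sequence the locus with its upstream DNA, assign transcripts to copies or alleles, and report each confirmed form.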